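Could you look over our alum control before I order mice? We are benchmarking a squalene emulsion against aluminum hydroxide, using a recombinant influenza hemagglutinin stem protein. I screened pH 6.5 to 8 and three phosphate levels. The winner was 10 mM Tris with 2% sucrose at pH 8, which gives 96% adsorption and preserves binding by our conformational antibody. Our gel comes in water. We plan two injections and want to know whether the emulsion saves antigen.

Add salt first. Ionic strength is I = ½Σcz², summed over each ion's concentration c and charge z. Your Tris supplies about 5 mM before dilution by the gel, and sucrose supplies none. With so little salt, alum can bind nearly everything yet immunize poorly, flattering your emulsion. Protection might require around tenfold more antigen, although that estimate is loose and the evidence covers one antigen and one mouse strain.

Use 5 mM Tris, 2% sucrose and 140 mM NaCl at pH 8, all as final concentrations after adding gel. Recheck adsorption and conformational antibody binding, accepting 70–80% adsorption. Fix mixing and holding times, and confirm that batches settle alike.

Hold aluminum constant and test 0.1, 1 and 10 µg of antigen, including antigen-only controls. Keep your original buffer as an extra candidate to measure the salt effect yourself. Choose the benchmark by antibody response across doses, ideally with a functional assay, and compare it with the emulsion after each injection. If you can afford only one alum formulation, take the salted one.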